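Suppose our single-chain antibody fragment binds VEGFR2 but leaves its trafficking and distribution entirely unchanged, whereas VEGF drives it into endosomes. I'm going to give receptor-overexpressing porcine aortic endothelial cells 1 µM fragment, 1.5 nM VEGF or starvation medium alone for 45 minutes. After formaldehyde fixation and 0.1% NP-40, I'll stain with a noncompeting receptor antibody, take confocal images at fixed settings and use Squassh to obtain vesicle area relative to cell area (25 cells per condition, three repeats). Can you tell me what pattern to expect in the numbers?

The obvious expectation is that VEGF gives a clearly higher ratio of vesicle area to cell area, while the fragment gives the same value as starvation medium. That shared baseline will be above zero, because VEGFR2 cycles through endosomes without ligand, and overexpressing cells also hold some newly made receptor in internal compartments. After 45 minutes of VEGF, you should see more numerous and brighter puncta, many of them near the nucleus. Some receptor will have been degraded by then, but plenty should remain in endosomes.

What could undo this is that staining permeabilized cells shows both surface and internal receptor, and Squassh segments bright objects without knowing which side of the membrane they are on. Vesicle area is therefore an indirect measure of loss from the surface. To mislead you here, the fragment would have to cluster receptor on the membrane, change its recycling or hide it from the staining antibody, or VEGF would have to remove receptor without producing visible puncta.

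None of those fits your case. The fragment leaves trafficking and distribution unchanged, and the detection antibody doesn't compete with it. Any surface patches or biosynthetic compartments counted as vesicles will contribute equally to the fragment and medium groups. VEGF concentrates receptor in endosomes, which are just the kind of object the software detects well.

Individual cells will scatter considerably with expression level, and the absolute ratios and fold increase will depend on your segmentation settings. Keep those constant, and compare the means of the three repeats, treating each repeat as one observation.

The straightforward expectation holds: fragment and medium alone should be low and alike within experimental scatter, with VEGF clearly above both.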